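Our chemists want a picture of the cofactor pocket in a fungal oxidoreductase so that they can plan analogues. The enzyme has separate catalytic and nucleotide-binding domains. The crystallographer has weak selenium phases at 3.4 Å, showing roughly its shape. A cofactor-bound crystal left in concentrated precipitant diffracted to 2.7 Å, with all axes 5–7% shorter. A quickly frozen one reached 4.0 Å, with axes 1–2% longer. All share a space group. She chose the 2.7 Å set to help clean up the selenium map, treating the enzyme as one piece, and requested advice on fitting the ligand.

Ligand fitting should wait until the protein phases are trustworthy, and her choice of partner puts those phases at risk. The contraction that sharpened the diffraction may also have closed or twisted the domains. If so, no single rotation and translation will superimpose the molecules, and averaging will blur the pocket along with everything else. The quickly frozen crystal is the better starting partner despite its resolution. Its small cell change can add phase information while probably preserving the conformation.

She should first verify its signal from I/σ and estimate Rpim by dividing Rmerge by the square root of one less than the multiplicity. Rmerge alone penalises heavily repeated measurements. She should then run density modification on the selenium map, put in whatever helices she can and enclose them in a mask.

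With indexing made consistent, she can carry out cross-crystal averaging against the 4.0 Å amplitudes and sigmas. The starting operator should keep the enzyme's placement relative to the symmetry axes, and should be allowed to refine. Success means more continuous density and enough secondary structure to recognise the folds. Side chains are unlikely at this stage.

Now she can reach the 2.7 Å crystal. She should carve out the catalytic and nucleotide-binding densities and locate each independently by molecular replacement. These can find a domain that crude coordinates miss. A domain that resists placement may itself contain a hinge, and a marginal top hit gains credibility if it sits against its confidently placed neighbour.

Phases from the combined solutions must make both domains readable before she builds in full. Once Rfree supports the model, she can calculate a difference map with the cofactor omitted and fit it for the chemists.

Support for this ordering is limited, and shrinkage does not prove movement. Superimposing the placed domains on their original positions will show whether they moved here.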